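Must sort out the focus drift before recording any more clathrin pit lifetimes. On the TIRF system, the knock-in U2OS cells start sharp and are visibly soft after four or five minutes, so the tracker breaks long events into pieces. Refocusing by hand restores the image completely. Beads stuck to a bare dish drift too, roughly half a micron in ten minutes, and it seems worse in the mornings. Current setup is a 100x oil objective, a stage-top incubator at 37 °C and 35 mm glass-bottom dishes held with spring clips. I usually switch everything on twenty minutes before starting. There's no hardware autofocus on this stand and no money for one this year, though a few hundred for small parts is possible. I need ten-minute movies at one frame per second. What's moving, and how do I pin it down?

My best bet is thermal drift in the objective and stage. Drifting beads rule out the cells, and worse mornings fit a cold start. Twenty minutes is too short a warm-up, especially with the objective drawing heat from the dish through the oil.

I'll leave the heating on overnight, or for at least two hours, with a dummy dish oiled to the objective. Each real dish then gets fifteen minutes to settle. If I have no objective heater, that's where the money goes, on a low-voltage heating band and controller.

To check, I'll log bead focus for ten minutes after a cold start and again after a full warm-up. Drift that fades with warming is thermal. If it restarts whenever I reclip an already warm dish, the mounting is creeping, so I'll seat it flat in a rigid holder. If focus swings back and forth, I'll suspect heater cycling or air conditioning, log the temperature and shield the stand from drafts.

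I'm aiming for under about 100 nm in ten minutes. Failing that, I can try software autofocus on beads stuck beside the cells, provided it fits between frames. Extending the tracker's gap closing risks joining separate pits, so I'll leave that alone and keep the drifting movies out of the lifetime analysis.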